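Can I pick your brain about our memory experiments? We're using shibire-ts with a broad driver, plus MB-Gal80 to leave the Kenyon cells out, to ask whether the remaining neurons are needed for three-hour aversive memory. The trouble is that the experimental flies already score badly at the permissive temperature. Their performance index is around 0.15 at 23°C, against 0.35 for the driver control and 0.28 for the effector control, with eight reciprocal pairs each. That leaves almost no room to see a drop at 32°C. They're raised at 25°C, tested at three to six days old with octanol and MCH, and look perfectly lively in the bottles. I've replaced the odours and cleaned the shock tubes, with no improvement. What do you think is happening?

My best bet is that shibire-ts is already interfering at 23°C. It is a dominant negative, and strong expression can impair neurons at nominally permissive temperatures, especially after development at 25°C with a broad driver. Lively flies can still smell or learn poorly. Your slightly low effector control could mean that background or leaky expression contributes too, although 0.28 versus 0.35 may be noise with eight pairs.

I'd rear all genotypes at 18°C, keep the adults there until the experiment, and allow about three weeks for the cross. Check which shibire stock you have, since some carry multiple insertions, and set up a single-copy or weaker version alongside. Test permissive memory first, and only return to 32°C once it matches the controls.

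Meanwhile, test your present flies at 23°C for shock avoidance, avoidance of each odour, and three-minute memory. Poor avoidance suggests that the driver hits sensory or motor neurons, which calls for lower expression or a narrower driver. Normal avoidance with poor immediate memory points to learning, while normal immediate memory suggests a retention defect, perhaps in the very cells you're after.

The next possibility is incomplete suppression by MB-Gal80, leaving some shibire in Kenyon cells. Add UAS-GFP to the full genotype and inspect the lobes, using a second Gal80 copy if they're labelled. If they're clean and cooler rearing doesn't help, outcross the lines into a common background for five or six generations. Make sure your driver control carries MB-Gal80 as well, so that insertion is accounted for.

If the baseline still won't recover, switch to GtACR1, with dark rearing and retinal fed only to adults. It works with your MB-Gal80 and lets you silence during training, consolidation or retrieval without heating.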